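A treatment compared only with its absence collects the credit for everything that arrives with it. In fly larvae, transgenes are expressed in muscle using a driver called Gal4. By an unknown route, the driver alone can reduce responses to single packets of transmitter, so a wild-type comparison assigns the transgene an effect it never had.

In bacteria, a missing metabolic gene is often restored under a sugar-activated promoter. The sugar can itself bring back susceptibility to bacterial viruses, probably by bypassing the metabolic block in the case of galactose. Comparing induced with uninduced cells then flatters the gene.

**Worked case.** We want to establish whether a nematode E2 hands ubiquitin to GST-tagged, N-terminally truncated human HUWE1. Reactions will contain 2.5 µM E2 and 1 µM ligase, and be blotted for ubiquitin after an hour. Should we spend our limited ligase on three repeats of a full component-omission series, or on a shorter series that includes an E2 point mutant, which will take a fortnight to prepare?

Omission withdraws all of a protein's properties at once, and repeating a comparison cannot separate things that always change together. Ubiquitin carriage is the counterpart of the gene, while the E2's bulk and binding surfaces accompany it as the driver and sugar do. Sparse evidence indicates that this matters: truncated GST-HUWE1 can generate a smear with an unchargeable E2 variant, despite a clean no-E2 lane. Three repeats could give three false positives.

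Choose the mutant, because dependence on an E2 is not proof of transfer. Unlike an empty vector, this control must retain the protein. Replace the catalytic cysteine with alanine, since serine can still accept ubiquitin, confirm folding, and use it at 2.5 µM. Also test both forms for charging without ligase. Only the wild type should give a band about 8.5 kDa higher that disappears on reduction. Conclude transfer when this thioester forms and the smear requires the cysteine.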